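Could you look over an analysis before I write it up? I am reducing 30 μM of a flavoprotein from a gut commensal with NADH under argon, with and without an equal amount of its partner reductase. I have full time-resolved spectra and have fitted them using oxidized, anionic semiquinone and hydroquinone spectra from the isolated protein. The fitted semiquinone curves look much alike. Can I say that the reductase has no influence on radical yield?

Not yet. The reductase could increase the radical while weakening its absorbance through binding, and isolated-protein references would then undercount it. Evidence for this comes from one protein pair, so check yours.

Titrate the flavoprotein anaerobically with dithionite until the 377 nm band peaks. Add reductase alone, then compare with the summed individual spectra, allowing for dilution. A drop without reductase reduction suggests binding, if electron paramagnetic resonance (EPR) confirms that the radical survives.

Then freeze both reactions at matching endpoints. Report yields from their EPR double integrals, calibrated against spin standards at the same nonsaturating settings.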